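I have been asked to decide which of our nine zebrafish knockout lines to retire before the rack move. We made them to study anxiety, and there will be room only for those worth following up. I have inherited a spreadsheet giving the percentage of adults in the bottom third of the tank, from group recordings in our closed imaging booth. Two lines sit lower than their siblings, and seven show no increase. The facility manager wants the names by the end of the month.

I should film all nine lines both out in the room and enclosed before retiring any. The booth removes distractions, but it also offers cover. A mutant that overreacts to exposure could look ordinary in there and still hug the floor of an open tank, so the spreadsheet could lead me to discard our strongest line.

My first instinct was to save time by trying only wild types outside the booth. That would settle nothing, because they may hold the same depth in both places while a mutant changes completely. Nor can I abandon the booth, since some mutants rise to the surface only when enclosed.

Here is what I need to book.

1. I will put a transparent, uncovered tank on a central table with a wide view of the room, using about 400 lux of ceiling light and a light panel 40 cm behind it. I cannot assume that lining the booth in white would do.
2. For enclosed sessions, I will keep that tank and water depth, block outside views with black walls and a roof, and supply steady overhead light of similar brightness.
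3. Each recording gets a fresh shoal of ten, five minutes to settle and ten minutes of side-view video. Pilot variance will set the number of shoals.
4. I will average occupancy of all three thirds per shoal. Our bottom-only column could already be hiding surface-dwellers.
5. Treating shoals as replicates, I will estimate D, the mutant mean minus the wild-type mean, in each setting, then test D(exposed) − D(enclosed).

A line counts as negative only if both intervals exclude an effect worth pursuing. Hits need an independent allele and an endurance test to exclude weakness.

This masking is known from one gene family in one laboratory, and shelter is only the likely explanation. Single-fish novel tank tests will give me a separate check before I send the names.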